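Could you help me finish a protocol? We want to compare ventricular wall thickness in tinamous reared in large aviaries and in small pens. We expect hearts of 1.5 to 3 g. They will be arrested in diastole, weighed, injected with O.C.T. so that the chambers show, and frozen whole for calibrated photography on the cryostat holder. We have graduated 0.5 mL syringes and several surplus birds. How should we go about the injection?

Bear in mind that whatever you inject will be frozen inside a chamber with one very thin side. Water-based materials gain volume on solidifying, and tissue stops being stretchy as it freezes. The capacity of a living organ is therefore a poor guide to what it can safely hold in the cold.

In your hearts the thin side is the right ventricular free wall. The natural targets would be end-diastolic volume or, more modestly, one stroke volume, but even the latter can rupture that wall during freezing, probably because the medium swells against it. You might see nothing wrong until sectioning, when the bird would have to be dropped from the comparison.

Aim merely to mark out the cavities, using half the predicted stroke volume. This is a practical rule, and the best fraction isn't known. From each heart's mass M in grams, calculate 0.175 × M^1.05 mL and divide by two. Each ventricle then gets about 0.13 mL in a 1.5 g heart, 0.18 mL in a 2 g heart and 0.28 mL in a 3 g heart. If you overshoot, pull the excess back before freezing.

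Start with the surplus birds, searching their sections for right wall splits and stray medium. Tearing calls for a smaller fraction. Otherwise, use one half for aviary and pen birds alike.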